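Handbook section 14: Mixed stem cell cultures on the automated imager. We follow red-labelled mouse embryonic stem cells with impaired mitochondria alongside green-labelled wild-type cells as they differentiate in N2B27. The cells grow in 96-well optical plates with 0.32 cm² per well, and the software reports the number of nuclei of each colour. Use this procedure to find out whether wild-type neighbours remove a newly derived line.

Most newcomers plate heavily so that every field is full of touching cells. However, crowding tends to protect defective cells. They survive through ATF4, a stress response factor induced by amino acid shortage. Wild-type neighbours appear to raise their L-proline uptake, which represses ATF4 and kills them. A packed well probably runs out of proline, so the killing stops.

1. **Plate sparsely, because this matters most.** Use about 20,000 cells/cm², or 3,200 of each colour per well. Give single-colour controls 6,400 cells so that total density matches.
2. **Change the medium daily.** Keep the volume constant and proline near 0.2 mM. Avoid supplements, since another 0.5 mM causes apoptosis even in wild-type cells grown alone.
3. **Include wells at half and double the density.** Very sparse cells may grow poorly, and you need to locate that limit.
4. **Count on days three and four.** Competition only begins around day three. Divide whole-well counts by cells seeded to get expansion, then calculate elimination = 1 − (red expansion in mixture / red expansion alone).
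5. **Adopt the density with the highest elimination and healthy controls.** When the effect is faint, reduce cell number first.
6. **Stain for ATF4 on day three.** Red cells should be strongly positive alone and weakly positive in mixtures.
7. **Confirm the cause by rescue.** Omitting proline for 48 hours from day one should restore ATF4 and survival while differentiation continues. Half-strength proline should bring elimination back. Halofuginone, which activates the starvation response, should rescue at 20 nM, although 10 nM may fail.
8. **Examine dense wells.** Assay their spent medium for proline and see whether replenishment restores elimination, because depletion is inferred and defective cells might also shelter each other.

Evidence for the density effect is narrow and laboratories disagree, so repeat step 3 for every line. Do not apply this entry to mechanical competition, which crowding promotes, or assume that it covers supercompetition.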